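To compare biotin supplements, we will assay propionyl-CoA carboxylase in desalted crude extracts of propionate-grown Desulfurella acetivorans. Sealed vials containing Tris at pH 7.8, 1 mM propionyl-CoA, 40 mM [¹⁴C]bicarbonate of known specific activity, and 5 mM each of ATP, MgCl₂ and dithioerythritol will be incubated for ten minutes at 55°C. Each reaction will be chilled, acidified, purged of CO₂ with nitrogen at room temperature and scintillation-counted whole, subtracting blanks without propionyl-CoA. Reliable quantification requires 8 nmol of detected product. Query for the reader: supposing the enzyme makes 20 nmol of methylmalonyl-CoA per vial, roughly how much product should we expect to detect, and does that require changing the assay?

Your reaction and its blank share the extract, bicarbonate, heating and purge, so subtraction handles residual inorganic label and fixation that needs no propionyl-CoA. It cannot reveal label that was fixed and then lost, so the thing to follow is the new carboxyl carbon, from incorporation to the counter.

Ten minutes at 55°C in Tris with dithioerythritol could cleave some thioester, as could thioesterases in the extract. That would matter if you measured intact methylmalonyl-CoA, but free methylmalonate keeps the label and stays in the vial. Malonic acid derivatives can decarboxylate on strong heating, but your incubation is short and mild, and the acidified sample never goes above room temperature. Nitrogen should therefore remove CO₂ and leave the product behind.

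A propionate-grown extract may also contain epimerase and mutase that carry the product on to succinyl-CoA, and desalting need not remove bound cobalamin. The rearrangement retains the labelled carbon, however, and succinate is also acid-stable and nonvolatile. Releasing that carbon further along the citric acid cycle would require electron acceptors and cosubstrates that desalting largely removes. Enzymatic decarboxylation back to propionyl-CoA is conceivable, but ATP and 40 mM bicarbonate favour the forward carboxylase reaction, and nothing stated points to a substantial competing decarboxylase.

Each product molecule gains one carbon from bicarbonate, so 20 nmol of product means 20 nmol of fixed carbon. Unlabelled CO₂ from the extract and headspace should barely dilute so large a pool, and counting the whole reaction avoids any aliquot loss. With the usual conversion of counts to disintegrations, you would have to lose over 60% of the label to miss your limit, and none of these routes plausibly does that.

Expect to detect close to 20 nmol as acid-stable labelled product, about two and a half times your 8 nmol requirement. I am confident in that margin, because the likely side reactions leave the label in the counted liquid. Run the assay unchanged.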